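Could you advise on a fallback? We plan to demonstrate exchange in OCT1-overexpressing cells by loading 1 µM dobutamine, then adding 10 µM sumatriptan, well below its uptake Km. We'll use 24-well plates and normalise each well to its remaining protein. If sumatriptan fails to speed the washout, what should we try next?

Most people would blame cells lifting off during washes, but your protein normalisation covers that. I'd look instead at your adding a second user to a fixed supply, which can leave less for the first. A fungus grown densely barely colours in response to a bacterial signal, possibly because so many cells divide the inducer among them.

The resemblance is loose, but your supply is OCT1, and imported sumatriptan may claim it from inside. You could mistake inhibited export for an insufficient dose.

So before raising the dose, look for the opposite effect. With this pair, expect about twice the dobutamine retention of buffer controls by two minutes, despite low outside occupancy. A lack of uptake inhibition wouldn't rule that out. Load for 60 minutes, wash twice, and compare with buffer at zero, 30 seconds, and 2, 5 and 10 minutes. Repeat in empty-vector cells, and measure intracellular sumatriptan.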